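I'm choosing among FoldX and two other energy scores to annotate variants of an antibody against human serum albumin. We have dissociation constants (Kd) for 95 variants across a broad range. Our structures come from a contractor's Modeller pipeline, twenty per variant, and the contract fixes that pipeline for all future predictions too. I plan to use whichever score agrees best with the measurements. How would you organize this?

Compare all three scores on the contractor's models, since those are the kind your chosen score will always receive.

Relying on one builder misleads when you want a general verdict on a score or could build the structures differently. For the antibody VRC01 bound to two related antigens, moving from Modeller to Rosetta roughly doubles FoldX's correlation with affinity. Your contract removes that choice, so a second builder's performance could not alter your decision.

Put about 25 variants aside. Prepare the models consistently, running RepairPDB before FoldX, and average each score over a variant's twenty structures. Convert the measurements using ΔG = RT ln Kd, with Kd in molar units and T the assay temperature in kelvin. Correlate each score with ΔG across the other 70 variants, and bootstrap over variants to see whether the leader is distinguishable from the rest. Break a tie on cost.

Report the winner's accuracy on the reserved variants, describe it as the best of the three for this pipeline, and put it to work.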